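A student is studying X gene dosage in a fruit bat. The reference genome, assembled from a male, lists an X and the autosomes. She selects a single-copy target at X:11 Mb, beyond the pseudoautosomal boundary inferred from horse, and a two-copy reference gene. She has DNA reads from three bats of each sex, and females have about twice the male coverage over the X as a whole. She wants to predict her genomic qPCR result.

Question 1. Can she already conclude that females will amplify one cycle earlier?

No. The sequenced bat carried a Y, and megabases of it could have ended up under another chromosome's name. Her target may therefore have female:male copy numbers of 2:1, 2:2 or 0:1. The horse boundary cannot reveal an error in the bat assembly, and a misplaced block barely shifts the average for the entire X.

Question 2. How should she find out which class applies?

She should measure depth around the target itself. First she divides each bat's depth by its own autosomal depth. She keeps positions with zero reads, since absence in females is the signal she needs. Next she plots both sexes along every chromosome, widening windows until the autosomal ratios are steady. Unplaced contigs each get one average, unless they have too few sites to be informative.

She then calculates S = 1 − (mean female depth / mean male depth). As starting rules, a score below −0.5 is X-specific, −0.5 to 0.5 is autosomal or pseudoautosomal, and above about 0.7 is candidate Y. She adjusts these limits to the peaks in her histogram and leaves intermediate scores unassigned. Finding Sry by homology shows her where real Y falls in her data.

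Question 3. If females have only a tenth of male depth there, what should she predict and do?

S would be 0.9, so she should predict no specific product in females. At ideal efficiency, males should amplify the target about one cycle after the reference. She should check that every male has coverage, that every female has far less, and that any expression is confined to males. Male-specific PCR then provides confirmation, although primers that also match an X copy can give a female band. A confirmed block must be excluded from her X analysis. A score under 0.7 would not have ruled out Y, because roughly a quarter to a third of Y fragments can be missed.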